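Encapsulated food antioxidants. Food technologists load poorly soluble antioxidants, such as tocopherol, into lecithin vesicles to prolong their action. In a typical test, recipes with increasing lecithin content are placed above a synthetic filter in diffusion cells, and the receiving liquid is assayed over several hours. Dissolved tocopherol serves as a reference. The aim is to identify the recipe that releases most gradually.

A recipe that trails far behind the reference may simply be interacting with the filter. Even filters that transmit dissolved tocopherol equally can rank vesicles differently. Therefore, test every recipe, particularly the highest in lecithin, on at least two presoaked materials of equal pore size. Plot cumulative release against the square root of time, taking the slope as rate and the squared horizontal intercept as lag. Measure retained tocopherol by ethanol extraction. Reject a material that combines slower transfer, longer delay and greater retention, and check the receiving liquid for lipid before trusting the faster one.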